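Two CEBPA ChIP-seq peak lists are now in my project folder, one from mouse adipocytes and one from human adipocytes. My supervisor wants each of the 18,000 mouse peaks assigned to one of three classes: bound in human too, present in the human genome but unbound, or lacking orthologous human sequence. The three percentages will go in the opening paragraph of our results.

The third percentage is the one I could most easily get wrong. A "Deleted" from liftOver tells me only that those chains omit the region, and lowering the threshold won't change that. A pipeline that anchors its matches differently may align it perfectly well.

I'll therefore fetch both the pairwise chains and Ensembl's independently built EPO mammal alignment, and reconcile the assembly versions. Every mouse peak goes through liftOver with minMatch at 0.1 and through EPO, where a single base aligned to a human base qualifies. Peaks that fail twice make up class three. Anything placed by either source is conserved if it overlaps a human CEBPA peak, and otherwise alignable but unbound.

Matching success rates would not show that the sources placed the same peaks, so I want the two-by-two table of their calls. Class three could drop by something like half, but that size is poorly established and I can't use it as a correction factor. Finally, I'll check that shared placements coincide, examine neighbouring genes for a sample of rescues, and see whether requiring more aligned bases changes the picture.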